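On a quick reading, I'd take equal toxicity ratios to mean that two cell lines tolerate a protein equally. But the ratios are calculated against a fluorescent tag, and expressing the tag can itself kill a line with defective protein quality control. Both numbers fall, and the vulnerability cancels out.

My other reading was on inducing detachment by mirror gazing. Controls who watch a nature video alone in dim light also grow detached, possibly through passive immersion, which narrows the gap between groups. In both cases the baseline travels in the same direction as the treatment.

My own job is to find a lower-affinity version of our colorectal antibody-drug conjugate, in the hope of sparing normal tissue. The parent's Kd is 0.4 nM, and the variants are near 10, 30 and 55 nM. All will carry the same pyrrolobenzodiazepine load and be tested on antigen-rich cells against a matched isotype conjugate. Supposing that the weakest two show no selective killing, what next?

My baseline moves as well. Like the tag and the video, the isotype produces the outcome I'm scoring, probably here through pinocytosis or released drug. If its IC50 is 1 nM, those two variants occupy only about 2–3% of their sites at that concentration, ignoring avidity. I could wrongly decide that I'd weakened them too far. Normalising to untreated wells would expose the background, but wouldn't tell me how they act in tumours.

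A fast-dissociating, moderate binder can look like isotype on a plate and still beat tight binders in vivo. So I'll keep each variant that binds specifically and internalizes, and compare it with parent and isotype in xenografts, cutting equimolar doses threefold until they part. I need at least three weeks of serum levels and six to seven of tumour measurements. Durable low-dose control will decide it, along with tolerability in a species whose antigen they bind.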